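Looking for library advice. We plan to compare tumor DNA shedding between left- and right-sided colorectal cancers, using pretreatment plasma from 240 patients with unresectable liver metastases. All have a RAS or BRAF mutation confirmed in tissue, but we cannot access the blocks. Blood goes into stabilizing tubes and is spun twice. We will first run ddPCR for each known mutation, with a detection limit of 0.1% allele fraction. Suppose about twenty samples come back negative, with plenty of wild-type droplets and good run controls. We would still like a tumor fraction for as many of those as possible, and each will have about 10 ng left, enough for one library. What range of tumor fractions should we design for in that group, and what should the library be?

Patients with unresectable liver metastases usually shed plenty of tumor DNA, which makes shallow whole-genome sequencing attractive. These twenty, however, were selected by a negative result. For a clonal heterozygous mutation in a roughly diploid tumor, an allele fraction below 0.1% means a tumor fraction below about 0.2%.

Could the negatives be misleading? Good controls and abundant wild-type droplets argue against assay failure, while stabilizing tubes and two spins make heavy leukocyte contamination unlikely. But does the DNA being shed actually carry the allele being tested? The controls cannot tell us. A misrecorded variant or a metastasis lacking the mutation would give a clean negative at any tumor fraction. If that happened in just 2% of 240 patients, it would supply about five of your twenty, and they could shed as heavily as anyone else with liver metastases. So 0.2% is no ceiling for this group. This is a risk whose frequency cannot be worked out from your facts, and only a readout beyond the driver will reveal it.

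Others may really be low shedders. Ten nanograms holds about 3,000 haploid genomes, so resequencing the hotspot adds little, while shallow copy-number analysis would quantify only the high samples. Hundreds of recurrent colorectal methylation regions can serve both groups without tissue.

I would design for below 0.1% up to about 50% and make one broad colorectal methylation capture library, with enzymatic conversion and molecular barcodes. Calibrate it at 10 ng across that whole range, including cancer-free plasma, and report samples below the measured floor as upper bounds. I am fairly confident that you need this range, but unsure how many samples will be high.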